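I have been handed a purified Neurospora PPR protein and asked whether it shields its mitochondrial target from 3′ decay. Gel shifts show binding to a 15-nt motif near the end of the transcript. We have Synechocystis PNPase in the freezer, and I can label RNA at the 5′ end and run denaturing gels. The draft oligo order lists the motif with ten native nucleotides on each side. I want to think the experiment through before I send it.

A hasty run could label a real binder as unable to protect. That downstream flank lets PNPase engage, and this processive enzyme may then degrade straight through the occupied site, probably by displacing the protein. A tail of around 8 nt can apparently be enough.

So the change that matters most is to end the RNA 0–1 nt after the motif.

1. I will check whether the native motif has a longer version and include all of it. Roughly one nucleotide per repeat is my guide, although searches can miss fungal repeats.
2. I will order that site with 0–2 nt upstream, nothing downstream and a 3′ hydroxyl, then label its 5′ end.
3. I will preincubate trace RNA with about 1 µg protein in 15 µL for 20 minutes on ice.
4. I will digest with 0.2 µg PNPase for 30 minutes at 25°C, with 2 mM each of magnesium and phosphate.
5. I will divide the surviving full-length signal by that in a protein-only lane, which accounts for contaminating nucleases. No shorter band is expected, and protection may be partial.
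6. I will confirm that the RNA is degraded when BSA replaces the protein, that survival rises with dose, and that a nonbinding RNA of similar length and composition is unprotected.
7. If protection fails, I will run a gel shift on this exact oligo before rejecting the site.

Mapping the boundary needs a separate RNA, with about 9 nt upstream and 12 nt downstream. I would try yeast Dis3 and expect about 9 + 15 + (3–5), or 27–29 nt.

The evidence for this design comes from one protein, and other labs' results are mixed, so I will digest the tailed RNA with PNPase too and check for myself. Even clear protection will not establish a stabilizing role in vivo.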